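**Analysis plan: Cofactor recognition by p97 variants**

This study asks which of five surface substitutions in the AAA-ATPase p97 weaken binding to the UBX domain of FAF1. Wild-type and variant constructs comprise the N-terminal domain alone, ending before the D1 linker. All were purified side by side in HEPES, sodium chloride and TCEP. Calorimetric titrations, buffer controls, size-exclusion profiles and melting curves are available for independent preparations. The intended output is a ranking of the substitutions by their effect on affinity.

**Design rationale.** Variants containing an AAA motor can respond unequally to purification without nucleotide, and comparing them warrants parallel preparations with and without ADP. These constructs lack both D1 and D2, the domains that bind nucleotide. That concern therefore does not apply, and the existing preparations will be compared directly.

**Step 1: Protein quality.** We will inspect size-exclusion profiles for aggregation and confirm from melting curves that each construct is folded at the titration temperature. Variants that fail will be reported as destabilised and left out of the ranking.

**Step 2: Inputs.** Concentrations will be calculated from absorbance at 280 nm using each construct's extinction coefficient. We will confirm that cell and syringe buffers were matched and that all runs used one temperature.

**Step 3: Fitting.** Injection heats will be integrated, corrected for dilution and fitted to a single-site model. We will report the dissociation constant, enthalpy and stoichiometry. Systematic residuals or a stoichiometry far from one will prompt a check of concentration and sample quality.

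**Step 4: Comparison.** The effect of each substitution will be calculated as ΔΔG = RT ln(Kd of variant / Kd of wild type), where R is the gas constant and T is absolute temperature. Positive values indicate weaker binding. Means and confidence intervals will treat independent preparations as the replicates.

**Step 5: Weak signals.** Where binding is too weak to fit, we will give a lower bound on Kd if the data support one. A flat trace will be checked at another temperature or by another assay, because binding can occur with little heat change.

**Step 6: Interpretation.** Folded variants will be ranked by ΔΔG, with unresolved differences shown as ties. Reproducible losses of affinity will be attributed to the substitutions, and conclusions will be stated for the isolated domain.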